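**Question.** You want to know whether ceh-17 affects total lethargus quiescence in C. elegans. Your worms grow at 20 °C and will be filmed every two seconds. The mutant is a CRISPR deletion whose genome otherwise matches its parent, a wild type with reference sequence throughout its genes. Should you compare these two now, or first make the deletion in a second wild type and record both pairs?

**Model answer.** One strain is being asked to speak for one gene. That misleads when the strain carries other variants, which can cancel the defect under study and make the gene seem dispensable. The stock-center ceh-17(np1) strain is such a case: its fln-2(ot611) allele, or another background variant, conceals reduced quiescence. It needs genotyping, outcrossing and a test of whether sleep bouts lengthen after longer activity.

Concealment of that kind requires an extra variant, however, and this deletion has none. It shares a verified background with its control, so a second pair is unnecessary. Record mutant and parent now under matched conditions, and compare quiescent fractions in ten-minute windows.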